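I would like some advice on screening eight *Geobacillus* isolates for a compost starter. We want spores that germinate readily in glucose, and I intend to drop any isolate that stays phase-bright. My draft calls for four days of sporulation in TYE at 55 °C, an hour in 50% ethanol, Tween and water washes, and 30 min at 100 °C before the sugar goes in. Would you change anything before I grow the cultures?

I would remove the boiling step, because it puts you at risk of discarding good candidates. In reference strains of *Geobacillus* and *Parageobacillus*, ethanol treatment already activates spores, and heating them afterwards virtually wipes out their glucose response. Either treatment works when used alone. That is not established for your isolates, but it is the sensible assumption when designing the screen.

Keep your four-day cultures and spin them down at 3345 × g for 20 min at 4 °C. Rinse once with water, leave in 50% ethanol for 1 h at 25 °C, and finish with four water rinses. Omit the Tween too, since it makes ethanol activation unreliable.

Test three preparations per isolate at OD600 0.4–0.6 in 25 mM HEPES, pH 7.4, containing 100 mM glucose. After 4 h at 55 °C, score 100–150 spores from each, taking grey and dark as germinated.

Before dropping a nonresponder, try heated water-washed spores, review its sporulation conditions, and check viability on rich agar. Run the main screen of all eight on unheated, ethanol-cleaned spores.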